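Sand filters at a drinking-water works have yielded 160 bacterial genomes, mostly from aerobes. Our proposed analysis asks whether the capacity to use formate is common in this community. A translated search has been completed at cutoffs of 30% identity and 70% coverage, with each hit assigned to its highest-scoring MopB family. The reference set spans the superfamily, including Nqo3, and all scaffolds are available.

The deciding evidence will be the metal-binding residue of each formate dehydrogenase candidate. Aerobes commonly carry complex I, whose Nqo3/NuoG subunit resembles the enzyme but lacks this ligand. Scores barely register the difference, so neither a strong match nor our Nqo3 references can rule it out.

After translating whole genes with selenocysteine preserved, we will align every candidate to characterized members of both families. An enzyme structure will fix the ligand column, keeping it distinct from the iron-sulfur cysteines. Cysteine or selenocysteine there qualifies a sequence, clear absence excludes it, and incomplete or uncertain alignment leaves it unresolved.

A tree and adjacent genes will test those decisions. Frequent complex I clusters without an assigned NuoG will prompt us to widen the references.

We will divide the number of genomes with a qualifying sequence by 160, repeat the calculation including unresolved candidates, report the excluded share of hits, and update the family ranking. The result will describe genetic potential, since the ligand does not demonstrate formate use in the filters.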